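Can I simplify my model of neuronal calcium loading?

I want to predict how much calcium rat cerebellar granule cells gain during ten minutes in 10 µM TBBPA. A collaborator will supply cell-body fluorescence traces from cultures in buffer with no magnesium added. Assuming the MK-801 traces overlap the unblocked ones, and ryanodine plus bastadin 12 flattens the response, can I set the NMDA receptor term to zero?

Best answer: No, your model would underestimate loading. Under those conditions, TBBPA drives NMDA receptor-dependent entry that can roughly double ⁴⁵Ca uptake, although MK-801 leaves the somatic traces unchanged. That entry continues with the stores blocked.

Ask your collaborator for ten-minute tracer uptake at several TBBPA concentrations, with and without MK-801. Request vehicle and MK-801-only wells too, because the antagonist cuts basal uptake about in half. Subtract the appropriate control from each condition. Use the portion of evoked uptake removed by MK-801 to constrain your NMDA receptor term, and use the fluorescence to fit somatic free calcium.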